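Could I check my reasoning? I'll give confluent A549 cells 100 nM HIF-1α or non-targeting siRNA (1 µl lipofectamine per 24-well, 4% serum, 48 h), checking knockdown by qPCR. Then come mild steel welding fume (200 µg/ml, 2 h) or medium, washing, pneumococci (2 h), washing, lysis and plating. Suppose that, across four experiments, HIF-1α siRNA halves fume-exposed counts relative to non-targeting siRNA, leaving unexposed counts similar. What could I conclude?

My first thought is whether transfection itself could stop the cells responding to fume, since cationic lipid and 100 nM RNA can stress cells and alter membrane traffic. That would mislead me if I were comparing knockdown cells with untransfected ones. Here, though, both arms get the same lipid, RNA dose and serum. If the procedure abolished the response, it would do so in the non-targeting arm too, and I wouldn't get a twofold gap that appears only with fume. Your non-targeting wells, with and without fume, also show directly how much response survives transfection.

Next I wonder whether knockdown simply leaves fewer cells for the bacteria to bind. Similar unexposed counts argue against general cell loss. Fume would have to strip roughly half the monolayer, selectively in knockdown wells, within a few hours. That seems unlikely and would be obvious under the microscope after washing.

That leaves sequence-specific off-target silencing, which is possible at 100 nM and which neither the non-targeting control nor HIF-1α qPCR excludes. It would have to hit something that matters only after fume exposure. As HIF-1α is a plausible responder to metal and oxidative stress, I favour the intended target, though a second, independent siRNA would make the attribution firmer.

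So, provided qPCR confirms knockdown and fume raises counts in the non-targeting arm, I'd conclude that HIF-1α contributes to the fume-induced increase in pneumococcal association with A549 cells, with little effect at baseline. I'd say association because lysis without an antibiotic step recovers both adherent and internalised bacteria, although most will probably be adherent. I'd also express the effect against the unexposed baseline: halving the total would remove all of a twofold rise, but only two thirds of a fourfold one.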